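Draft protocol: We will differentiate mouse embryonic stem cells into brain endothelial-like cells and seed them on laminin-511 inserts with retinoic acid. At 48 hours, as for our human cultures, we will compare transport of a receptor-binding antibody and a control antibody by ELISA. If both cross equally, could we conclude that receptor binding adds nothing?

Comments: The endpoint comes from another system, and anything slower will look incapable when stopped that soon. Methane-producing cultures can likewise, inexplicably, consume isotope-labelled hexadecane weeks later than ordinary hexadecane, and so disappoint on the usual harvest date. Here the latecomer is the seal between cells. Both antibodies could leak through, masking real transport, so equality would settle nothing.

These mouse cells take about a week to tighten, so revise as follows.

1. Coat with collagen IV/fibronectin, which gives over twice the resistance of laminin-511.
2. Feed daily, maintaining 10 µM retinoic acid.
3. Track resistance, expecting about 140 Ω·cm² on day 3 and 350–400 by day 7.
4. Compare the antibodies on the plateau, within days 5–10, in inserts reading at least 300 Ω·cm².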